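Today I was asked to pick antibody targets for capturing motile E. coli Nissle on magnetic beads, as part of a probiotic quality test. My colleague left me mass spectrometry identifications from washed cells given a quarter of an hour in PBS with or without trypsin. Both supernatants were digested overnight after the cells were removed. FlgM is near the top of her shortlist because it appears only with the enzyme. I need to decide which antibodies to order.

First I must sort her hits into anchored, secreted and cytoplasmic proteins, because capture needs something attached. FlgM is soluble and exported. I might expect secretion to cancel between tubes, but trypsin can change what is released or recovered, leaving even a digested control blank. I will label FlgM as showing protease-dependent recovery and choose among the anchored hits, after checking ribosomal proteins and elongation factor Tu for lysis. The evidence is thin and borrowed from Salmonella, so I will confirm antibody binding on intact, untreated cells.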